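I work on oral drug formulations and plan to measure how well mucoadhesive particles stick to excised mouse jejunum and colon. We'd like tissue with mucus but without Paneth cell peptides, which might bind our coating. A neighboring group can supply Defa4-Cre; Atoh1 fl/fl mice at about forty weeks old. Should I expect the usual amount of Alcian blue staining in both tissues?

Expect goblet cell staining in the colon, but little in the jejunum. As these mice age, the loss spreads from Paneth cells to all small intestinal secretory cells, including those that make mucus. Colonic specification is spared. Before testing particles, section both regions from forty-week-old mutants and Cre-negative littermates. Stain with Alcian blue/PAS and for lysozyme, and count enteroendocrine and tuft cells too. Use the jejunum for your peptide question only if the other lineages are intact. Otherwise, treat it as tissue depleted of secretory cells generally.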